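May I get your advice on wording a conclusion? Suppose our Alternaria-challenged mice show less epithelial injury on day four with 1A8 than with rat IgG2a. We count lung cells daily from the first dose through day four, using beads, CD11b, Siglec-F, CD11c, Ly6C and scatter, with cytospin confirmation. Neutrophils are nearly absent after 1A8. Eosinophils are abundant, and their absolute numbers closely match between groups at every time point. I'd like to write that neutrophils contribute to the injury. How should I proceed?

A depletion result can be assigned to a cell type only in light of which populations actually fell. With 1A8, trouble arises when eosinophils decline alongside neutrophils in eosinophil-rich lungs. Your absolute counts were obtained without a Ly6G gate and match throughout the period of injury, so they show that eosinophils were preserved. The ordinary reading is reasonable, and you need no eosinophil-directed group. Present the injury comparison with both cell time courses, and write that neutrophils contribute to epithelial injury in this model.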